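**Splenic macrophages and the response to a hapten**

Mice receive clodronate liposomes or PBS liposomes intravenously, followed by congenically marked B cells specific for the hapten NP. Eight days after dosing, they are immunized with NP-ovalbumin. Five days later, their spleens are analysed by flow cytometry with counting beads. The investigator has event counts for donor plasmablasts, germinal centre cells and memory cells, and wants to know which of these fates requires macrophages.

Begin by plotting total B cells per spleen, including CD138-positive cells with reduced CD19. Clodronate can profoundly shrink this pool despite the eight-day wait, and absolute counts then make general loss resemble failed priming. If responders follow a pool that falls threefold, every unaffected subset appears threefold lower.

When the pool has shrunk, report that loss separately and calculate for each mouse:

Normalized response = 100 × donor subset events ÷ total B cell events.

Use host B cells as the denominator if donor cells are abundant. Compare the logarithms, with experiment as a blocking factor. A selective requirement is supported when a subset falls both on this measure and as a percentage of all donor cells.

The evidence for pool loss is limited and laboratories disagree, so check your own totals and include unimmunized recipients of both treatments. Matching donor frequencies in these controls support normalization. Matching donor counts despite host cell loss mean that counts should be used instead. If neither matches, divide responding counts by that treatment's mean unimmunized donor count.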